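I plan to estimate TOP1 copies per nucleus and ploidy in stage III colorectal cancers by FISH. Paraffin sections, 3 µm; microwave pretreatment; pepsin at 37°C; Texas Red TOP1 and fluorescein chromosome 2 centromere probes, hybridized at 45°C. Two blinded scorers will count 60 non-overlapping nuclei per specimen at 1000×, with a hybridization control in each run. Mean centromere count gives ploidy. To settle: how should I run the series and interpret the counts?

Use the sections for the TOP1-to-centromere ratio, but do not read raw counts as copies per nucleus or ploidy. For absolute counts, hybridize intact nuclei released from roughly 50 µm tumour-rich sections, and confirm ploidy by DNA cytometry. Keep the blinded scoring and run controls, and add normal mucosa as a diploid reference.

The reason is nuclear truncation. Tumour nuclei are roughly 8 to 12 µm across, so even a central 3 µm slice contains only about half the nuclear volume or less. Diploid cells may average nearer one centromere signal than two, and tetraploid tumours could pass as diploid. Scoring 60 nuclei makes this biased mean more precise, and the hybridization control only confirms that the probes worked.

Normal mucosa cut at the same thickness gives a partial correction, but larger tumour nuclei lose a greater share of their signals. The ratio holds up better because both probes suffer similar losses. It reports TOP1, on 20q, relative to chromosome 2, and will miss balanced genome doubling.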